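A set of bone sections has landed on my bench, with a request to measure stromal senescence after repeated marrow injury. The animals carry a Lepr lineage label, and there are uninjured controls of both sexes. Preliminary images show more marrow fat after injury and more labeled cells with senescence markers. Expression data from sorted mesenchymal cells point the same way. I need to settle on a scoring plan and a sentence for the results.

Above all, I must find out which cell owns each positive signal, by adding perilipin and LepR antibody to the marker stain and examining z-stacks. The lineage label only tells me ancestry. Stroma that turned into fat still carries it, and those adipocytes may well account for most of the staining. A pooled count would credit all of that to stroma. The expression data cannot arbitrate, since they come from mixed cells depleted of mature fat.

My sheet will have three rows per animal, for labeled adipocytes, labeled LepR-positive cells without perilipin, and remaining labeled cells. Each row gets a total and a positive count per marrow area. Dividing its positives by all positives tells me where the signal sits. Dividing by its own total tells me how frequently that type stains.

I will compare totals and frequencies with controls of the same sex, and consider stromal senescence only if the stromal frequency rises. The adipocyte pattern has not been widely tested, so until I have counted, I will write, "Senescence-associated markers increased in Lepr-lineage cells, with adipocytes the likely source."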